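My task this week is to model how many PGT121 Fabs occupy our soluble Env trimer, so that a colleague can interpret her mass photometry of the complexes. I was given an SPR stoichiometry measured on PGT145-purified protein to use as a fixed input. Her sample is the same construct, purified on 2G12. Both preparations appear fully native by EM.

A binding stoichiometry describes the population of glycoforms that the column retained. Even an apex column can change distant V3-glycan binding without changing the trimer's appearance, so I cannot simply transfer this number. It may be too low for her sample, although that direction is poorly established across genotypes.

I will titrate PGT121 Fab against both preparations at matched capture and compute (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). The value from her own lot goes into the model.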